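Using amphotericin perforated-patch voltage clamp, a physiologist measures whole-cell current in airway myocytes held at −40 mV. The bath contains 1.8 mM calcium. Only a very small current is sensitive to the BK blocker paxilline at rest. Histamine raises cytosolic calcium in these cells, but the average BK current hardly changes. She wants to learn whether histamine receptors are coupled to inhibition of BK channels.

**Question 1. Does the unchanged current rule out inhibition?**

No. Amphotericin pores pass small monovalent ions and leave the cell in charge of its own calcium. Histamine can therefore stimulate BK channels through calcium while inhibiting them by another route, with little net effect. Clamping voltage does nothing to separate these influences. The tiny resting current also makes any decrease hard to resolve.

**Question 2. How should she redesign the experiment?**

She should raise calcium and hold it high before giving histamine.

1. She keeps calcium in the bath, waits for stable access resistance, and records baseline current.
2. She adds 1 µM ionomycin and waits for a steady plateau, initially allowing three to five minutes.
3. She applies histamine in the continued presence of ionomycin until the current settles again.
4. She finishes with paxilline and subtracts the remaining current. Separate cells given paxilline throughout show whether histamine alters that remainder, since calcium activates other channels too.
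5. She calculates inhibition as 1 − I(histamine plus ionomycin)/I(ionomycin), where I is the paxilline-sensitive current.

Ionomycin supplies a current large enough to inhibit and should preempt histamine's calcium rise. Loading a chelator could also prevent the rise, but would leave little current and might disable calcium-dependent signaling enzymes, such as cytosolic phospholipase A2.

**Question 3. What must she check, and what can she conclude?**

The approach rests on limited cell-attached work with a different agonist and tissue, so she needs her own controls. Imaging should show no further calcium rise with histamine. Cells given ionomycin plus vehicle will reveal rundown. A receptor antagonist added before histamine should prevent the decrease, judged against its own antagonist-plus-ionomycin plateau. If the current falls and these checks hold, histamine inhibits BK channels under imposed high calcium. During normal signaling, it may merely keep them from activating.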